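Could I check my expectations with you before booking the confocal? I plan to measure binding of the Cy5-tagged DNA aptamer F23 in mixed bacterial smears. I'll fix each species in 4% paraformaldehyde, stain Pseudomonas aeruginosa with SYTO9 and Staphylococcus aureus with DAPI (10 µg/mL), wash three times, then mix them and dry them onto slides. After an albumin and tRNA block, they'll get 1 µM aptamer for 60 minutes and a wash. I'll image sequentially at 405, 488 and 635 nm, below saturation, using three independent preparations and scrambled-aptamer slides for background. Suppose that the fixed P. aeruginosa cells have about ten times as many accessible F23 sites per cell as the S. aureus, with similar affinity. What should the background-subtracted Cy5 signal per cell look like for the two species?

I first ask what separates the species besides site number, and the obvious difference is the counterstain. Could SYTO9 or DAPI bind the aptamer, recruiting it to one species or disturbing its fold? Both bind DNA, and scrambled subtraction would not cancel an effect specific to F23's structure. But after three washes, most remaining dye sits on intracellular nucleic acids, and any that escapes is diluted into a shared solution of aptamer. It would take a severalfold, species-specific effect to alter my answer, which seems unlikely. Optical interference is less plausible still, because neither dye is appreciably excited at 635 nm. Swapping the dyes would confirm this if needed.

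I also wonder whether background cancels, since rods and cocci differ in size and stickiness. It should, provided I subtract each species' own scrambled value and integrate over whole, individual cells. The dimmer S. aureus value will be the more sensitive to that subtraction.

With similar affinity and a shared excess of aptamer, both species should have the same fractional occupancy. I would therefore expect about ten times more background-subtracted Cy5 per P. aeruginosa cell than per S. aureus cell, and I would book the confocal.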